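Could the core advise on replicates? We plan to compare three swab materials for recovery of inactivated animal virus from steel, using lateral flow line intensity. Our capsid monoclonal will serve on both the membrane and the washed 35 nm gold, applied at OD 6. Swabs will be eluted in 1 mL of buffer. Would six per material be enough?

That depends on the strip, because two of its reagents draw on one stock of binding sites, and whichever is plentiful can crowd out the other. An overexpressed cystine transporter probably underperforms for a similar reason, vying with other transporters for a partner that takes them to the cell surface. Your gold could occupy the epitopes before the membrane sees them. Low recoveries might then all look like zero, however many swabs you ran.

Heavier coating or more conjugate can dim a single-monoclonal strip, washed or not. Some labs find that more helps, so check yours first. At constant volume, cross 0.5–2 times the minimum stabilizing loading with OD 0.5–8, using duplicate blanks and weak swab eluates. Take the strongest stable condition with clean blanks, and calculate replicates from swab-to-swab scatter there.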